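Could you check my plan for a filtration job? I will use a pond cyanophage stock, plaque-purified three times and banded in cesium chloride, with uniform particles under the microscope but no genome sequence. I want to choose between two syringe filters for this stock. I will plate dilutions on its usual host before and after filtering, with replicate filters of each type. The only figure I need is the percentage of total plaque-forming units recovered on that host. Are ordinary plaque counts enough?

Yes, use ordinary plaque counts.

Genome content matters when you credit a trait, such as host range, to one particular phage. Two dissimilar genomes can stay together through repeated picking and banding while the particles look alike. That is known from one cyanophage stock, and nobody knows how common it is. A claim about a single phage would therefore call for assembling all the reads and counting genomes.

Your figure, however, is total plaque-forming units from this stock on this host. A plaque counts once whichever genomes it holds, so sequencing would not change the answer.

Split one well-mixed sample into unfiltered and filtered portions. Plate serial dilutions on the same host culture, include a host-only control, and count plates with well-separated plaques. Calculate each titer as plaques divided by the product of the volume plated in milliliters and the dilution, written as a fraction. Recovery is 100 times the filtered titer divided by the unfiltered titer.

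Compare the replicates and choose the filter that recovers more of your stock's titer.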